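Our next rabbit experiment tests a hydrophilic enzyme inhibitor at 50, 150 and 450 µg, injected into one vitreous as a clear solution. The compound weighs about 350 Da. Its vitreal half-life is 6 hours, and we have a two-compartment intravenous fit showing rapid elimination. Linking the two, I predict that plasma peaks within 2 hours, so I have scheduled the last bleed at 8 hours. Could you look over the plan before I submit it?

Your last bleed could come while concentrations are still rising. Drug that has left the vitreous may cross a second, similarly slow stage before entering blood. Plasma could then peak at around 10–24 hours, at perhaps half the height you predict. Findings vary between labs, and some compounds do peak early, so let your experiment test both possibilities.

Keep your current simulation and build another with a transit compartment between vitreous and central plasma. It fills with rate constant k1 = ln(2)/6, or 0.116 per hour, and empties with rate constant k2. Try k2 values of 0.04, 0.12 and 0.35 per hour.

Cover all these curves by bleeding at 0.5, 1, 2, 4, 6, 9, 12, 15, 18, 24 and 36 hours.

Once the results arrive, lock k1 and the intravenous rates at their measured values so that they cannot absorb a delay. Confirm that exposure is proportional to dose, then fit one k2 across the three groups. Judge the models by curve shape, since their total areas are identical. If k2 comes out far above k1, your original model is adequate.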